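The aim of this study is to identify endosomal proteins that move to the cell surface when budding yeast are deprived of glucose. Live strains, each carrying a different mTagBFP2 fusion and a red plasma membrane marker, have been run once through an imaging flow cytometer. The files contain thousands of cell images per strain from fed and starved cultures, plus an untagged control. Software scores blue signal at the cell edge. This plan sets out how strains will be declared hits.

High edge scores can arise from real transport or from mTagBFP2 itself, since many yeast fusions to this tag show spurious plasma membrane signal in some experiments and look normal in others. Thousands of cells from one run cannot reveal that variation. The untagged sample addresses only autofluorescence, and overlap with the red marker establishes only position. All initial hits will therefore be provisional.

Each candidate will be remade with GFP, using the same promoter, linker, tagged terminus and copy number. Blue and green versions will be run together, fed and starved, on at least three separate days. We will divide ring-positive cells by all scored cells for every sample and present each day separately.

A protein will be declared a hit only if starvation reproducibly raises this fraction with GFP as well. Rings confined to mTagBFP2 will be listed as probable tag artifacts, and untested candidates will support no trafficking claim.

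The evidence for the artifact is qualitative and does not cover starved cells, so we will test candidates individually and assume no fixed false-positive rate.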